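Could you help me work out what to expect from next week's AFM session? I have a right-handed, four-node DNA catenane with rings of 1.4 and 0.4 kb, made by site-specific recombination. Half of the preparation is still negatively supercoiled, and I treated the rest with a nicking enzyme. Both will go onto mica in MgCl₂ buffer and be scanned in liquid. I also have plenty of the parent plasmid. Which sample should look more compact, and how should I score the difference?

Expect more bunched crossings in the nicked sample and more open shapes in the supercoiled one.

Supercoiling compacts DNA in solution, but a closed ring only has to conserve ΔLk = ΔTw + Wr. As a small ring settles onto mica with Mg²⁺, much of its linking deficit can pass into twist, and most plectonemic crossings vanish. Meanwhile, right-handed interlinking induces positive writhe in the larger ring. If nicked, that ring readily folds into a positive loop with the small ring around it. Negative supercoiling opposes the fold.

1. Image the parent plasmid, nicked and supercoiled, in the same buffer. Compare its self-crossings with the number expected in solution. If few survive, keep the prediction above. Stay with Mg²⁺ for tracing, since Ni²⁺ retains more writhe.

2. Scan the catenanes at 0.5–1 nm per pixel.

3. Count each molecule's crossing regions and the branches leaving them. Assign it to an open, taut, bow-tie, clustered or unclassified group, and compare the fractions between samples. Do this before rejecting untraceable molecules, or you will selectively lose clusters.

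4. Trace molecules with separated crossings, checking that contour lengths are within about 7% of expectation.

5. Take height profiles along both duplexes at each crossing. The one with the greater full width at half maximum lies on top.

6. Calculate reliability as 1 − (smaller width / larger width). Distrust values below about 0.26, and recalibrate that cutoff on hand-labeled crossings.

7. Flip the least reliable crossing and see whether the topology changes. With accuracy p per crossing, all four are right with probability about p⁴, which is under half when p is 0.8.

Your construct is close to the one geometry for which this reversal is known. The explanation is plausible but rests on simulations tuned to images, so let your own paired samples confirm the direction.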